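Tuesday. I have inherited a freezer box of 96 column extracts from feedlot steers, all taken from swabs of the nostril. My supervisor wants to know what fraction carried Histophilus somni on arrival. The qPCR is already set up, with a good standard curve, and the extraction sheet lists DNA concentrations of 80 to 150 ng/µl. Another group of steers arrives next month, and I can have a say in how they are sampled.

My instinct is to load these undiluted to catch faint positives. But most of that DNA will be bovine, and mucus-rich extracts can remain inhibitory after a column. A blocked reaction would look exactly like an uninfected steer. Tenfold dilution wins whenever it removes more than 3.3 cycles of delay, and it could give me several times as many positives.

So I'll run all 96 both neat and at 1:10, accepting specific amplification in either well. Diluted Cq minus neat Cq should be about 3.3, and a much smaller gap means inhibition. More important, I'll tally the steers detected only after dilution against those detected only neat.

I'm borrowing this expectation from sparse sheep data. If the gaps are normal and no negatives turn positive, I'll drop the dilution.

Either way, this box only measures detectable shedding, and most carriers could still escape me. For next month I'll request nasopharyngeal swabs, which should bring more bacteria with less host DNA and less inhibition.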